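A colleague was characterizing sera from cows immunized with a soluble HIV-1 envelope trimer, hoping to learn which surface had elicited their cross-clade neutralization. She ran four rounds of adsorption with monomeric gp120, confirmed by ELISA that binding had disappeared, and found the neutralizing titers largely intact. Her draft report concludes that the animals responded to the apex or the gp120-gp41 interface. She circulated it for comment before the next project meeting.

The adsorption was carefully done, but the conclusion omits a candidate. Antibodies that need the N332 glycan supersite can also remain after this treatment. Among broad human plasmas with that specificity, the share left largely undepleted may approach half. A blank ELISA cannot reveal antibodies that never bound the gp120 preparation in the first place.

Before revising, she should run every serum on pseudoviruses lacking one supersite glycan and on others lacking two, because some antibodies tolerate a single removal by using a neighbor. Each needs its unmodified parent in the same assay. Lower ID50 values in more than three backgrounds, ideally across clades, would support N332 dependence regardless of the adsorption. Her proposed sites need their own mutants too, starting with apex positions 160, 166, 169 and 171. She can then weigh the median drop and the share of strains affected, allowing for mixed or unresolved answers.

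Experience with human samples varies between groups, and vaccinated cattle may differ again. Plotting depletion against knockout effect for each cow would show whether the problem occurs here.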